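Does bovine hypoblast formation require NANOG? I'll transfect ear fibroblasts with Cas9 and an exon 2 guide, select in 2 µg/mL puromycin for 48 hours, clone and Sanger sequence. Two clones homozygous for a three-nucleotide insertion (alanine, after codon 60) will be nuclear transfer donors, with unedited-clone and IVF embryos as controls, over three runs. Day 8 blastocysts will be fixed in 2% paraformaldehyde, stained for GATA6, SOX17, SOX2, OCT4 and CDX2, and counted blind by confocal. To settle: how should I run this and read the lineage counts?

I'll start by counting what the edit removes. Three inserted nucleotides make exactly one codon, so the reading frame is preserved and no premature stop appears. A protein of roughly 300 residues gains one alanine, a change of about 0.3% in length. The DNA-binding homeodomain begins roughly 35 residues further on, and both it and the C-terminal activation region remain intact. There is no reason for nonsense-mediated decay, so I expect near-normal amounts of essentially full-length NANOG.

Could that alanine still disable it? It would have to disrupt a critical contact or destabilise the protein, and the flexible N-terminal region is likely to tolerate it. To test a requirement, I need activity near zero, whereas here it is probably close to normal. None of the five stains would reveal this, because NANOG isn't among them.

I also wonder whether homozygous really means two copies. A large deletion that removes a primer site gives the same clean Sanger trace. That is worth checking in any clone, although here it would still leave one probably functional allele.

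With these donors, I therefore expect GATA6-positive, SOX17-positive hypoblast and SOX2-positive epiblast in numbers similar to the unedited nuclear transfer controls. That would say nothing about whether NANOG is required, so I wouldn't spend three runs on them.

I'd first select independent clones with biallelic frameshifts or a homeodomain deletion, verify both alleles by long-range PCR or copy number, and add NANOG staining with an antibody recognising a region downstream of the edit. That confirmation must be in blastocysts, since fibroblasts don't normally express NANOG. Then I'd compare SOX17 and GATA6 counts within the CDX2-negative inner cell mass against stage-matched unedited clones, using IVF embryos to gauge cloning effects. Loss of SOX17 cells in confirmed nulls would support a requirement, possibly indirect through the epiblast, while their persistence would show that hypoblast specification can begin without NANOG.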